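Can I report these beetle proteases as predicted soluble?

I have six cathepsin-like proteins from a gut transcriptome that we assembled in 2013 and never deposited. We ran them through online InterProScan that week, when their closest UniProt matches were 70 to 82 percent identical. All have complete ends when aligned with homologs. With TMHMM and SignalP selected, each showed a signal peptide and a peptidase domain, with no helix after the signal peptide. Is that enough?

Yes, report them as predicted soluble. The service at that time could leave out transmembrane results for queries identical to a UniProt entry, probably because it returned stored matches without the licensed predictors. Your sequences were at most 82 percent identical to anything there, so they would have been calculated afresh. The SignalP hits fit with that.

There is therefore no reason to alter a residue or repeat the search. Complete proteins with a signal peptide and no later helix are reasonably read as soluble enzymes entering the secretory pathway.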